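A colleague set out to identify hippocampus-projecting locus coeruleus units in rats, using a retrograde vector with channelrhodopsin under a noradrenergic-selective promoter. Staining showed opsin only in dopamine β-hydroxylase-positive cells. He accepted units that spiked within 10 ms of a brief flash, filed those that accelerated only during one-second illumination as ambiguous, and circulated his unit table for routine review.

The standard latency cutoff selects for strong expression, dropping perhaps a third to a half of light-excited units here. Filing them as ambiguous loses them just the same. Small photocurrents charge these cells slowly, and synaptic excitation is improbable because activated noradrenergic cells apparently inhibit their neighbours. He should compare each one-second pulse with the second before and tag consistent increases (paired permutation test, p < 0.01) with matching waveforms, reporting latency only descriptively. Since other groups' findings are mixed, he should check several recovered units with collision tests.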